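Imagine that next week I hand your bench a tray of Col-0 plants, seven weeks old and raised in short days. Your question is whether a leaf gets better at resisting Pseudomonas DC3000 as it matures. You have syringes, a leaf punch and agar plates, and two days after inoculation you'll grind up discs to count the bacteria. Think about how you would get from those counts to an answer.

I want you to ask me for two cultures: wild-type DC3000 and its coronatine-deficient mutant, which we call cor-minus. Wild type can end up at about the same level in young and mature leaves, while cor-minus grows more in the young ones. With only the first culture, you could walk right past a real difference in resistance. Now, results differ depending on the lab, so you're going to check this on your own tray.

Start by finding both ages on each plant, among the adult leaves after leaf ten. Young means still dividing over more than half the blade. Mature means full-sized and not yet senescing. Make up each strain at OD600 0.0002 in 10 millimolar magnesium chloride, and infiltrate them separately. Yes, that's twice the samples. Count on day zero, correct your delivery if those numbers differ, and count at 48 hours.

Then, for each strain, take the mean log₁₀ CFU per square centimeter in young leaves and subtract the mean in mature leaves. That's your age gap. Put a confidence interval on it, and test the age-by-strain interaction, which asks whether the two gaps differ.

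Why would wild type hide a gap? Perhaps coronatine suppresses the stronger salicylic acid defenses of mature leaves. But wild type still switches on a salicylic acid reporter in those leaves, so be careful with that story. Perhaps wild type simply nears a growth ceiling at both ages. The question is unsettled, and your plates won't decide it.

They will decide what you do next. If the intervals are too wide, repeat with both strains. If neither strain shows a gap, report no detectable difference, with intervals. If both show clear, similar gaps, wild type is enough for these conditions. And if cor-minus shows a clearly bigger gap, leave the mechanism open, keep both strains, and report them side by side.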